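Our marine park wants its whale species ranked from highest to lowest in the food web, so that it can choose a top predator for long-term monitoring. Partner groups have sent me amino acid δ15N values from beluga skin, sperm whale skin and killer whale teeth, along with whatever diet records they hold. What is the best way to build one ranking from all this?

Validate each species and tissue against documented diets before anything else. Compute TP = 1 + (Pro − Phe − 3.1)/4.5 and compare it with one plus the diet-weighted prey TP. The standard glutamic acid version underestimates whales.

Proline gives believable values in Norwegian killer whale skin, but results elsewhere conflict, and it could wrongly lift belugas above sperm whales. Build your ranking from the diet records, reserving isotope comparisons for animals sharing a population and tissue. Threonine cannot reliably rescue the ranking. For slight differences within populations, cluster multi-amino-acid profiles.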